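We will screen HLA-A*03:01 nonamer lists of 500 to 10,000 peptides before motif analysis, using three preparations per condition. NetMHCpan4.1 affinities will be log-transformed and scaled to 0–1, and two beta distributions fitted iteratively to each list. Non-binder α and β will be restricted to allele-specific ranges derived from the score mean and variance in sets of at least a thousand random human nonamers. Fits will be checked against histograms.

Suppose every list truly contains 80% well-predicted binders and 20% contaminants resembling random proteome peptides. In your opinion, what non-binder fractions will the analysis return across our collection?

The estimate depends mainly on how well the two score populations separate and whether the constrained component matches the contaminants. On the usual scale, one minus log(IC50)/log(50,000), most random nonamers fall below roughly 0.2, whereas 500 nM corresponds to 0.43 and 50 nM to 0.64. Well-predicted A*03:01 ligands should therefore form a distinct upper peak. Since the contaminants resemble random proteome peptides, the reference sets supply an appropriate shape for the lower one.

One possible bias comes from overlap. Roughly one to a few percent of random nonamers score as binders, and a single beta may not capture that tail. Even if 5% of contaminants were absorbed into the binder component, however, the estimate would only move from 0.20 to 0.19. Weakly scoring true ligands would push it the other way, but more than 6% of them would have to be misassigned to raise it to 0.25, which is unlikely for well-predicted binders.

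Another question is whether the shortest lists can support the fit. A list of 500 contains about 100 contaminants, enough to establish the weight of a separated peak whose shape is already restricted. Those restrictions act on α and β and leave the mixing weight free, so they do not force the fraction towards a preset value. If composition varies through sampling, the standard deviation is about 0.018 at 500 peptides and 0.004 at 10,000. If every list is exactly 20% contaminated, the scatter will be smaller.

The returned non-binder fractions should cluster near 0.20 throughout the collection, roughly 0.16 to 0.24 for the smallest lists and 0.18 to 0.22 for the largest. A shared bias of a percentage point or two is plausible, but no substantial trend with list size or condition is expected.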